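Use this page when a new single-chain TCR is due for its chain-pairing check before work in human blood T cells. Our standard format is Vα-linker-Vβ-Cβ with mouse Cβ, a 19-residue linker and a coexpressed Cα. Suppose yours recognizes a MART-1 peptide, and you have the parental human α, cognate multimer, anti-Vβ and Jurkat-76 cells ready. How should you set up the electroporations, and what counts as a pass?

1. **Make a nonbinding version.** Introduce a CDR3α point mutation and confirm surface expression without multimer binding in the presence of Cα. If parental α restores binding, it has replaced the tethered Vα. An intact construct cannot show this, because it may simply borrow Cα.

2. **Set up four mutant samples.** Use mutant alone, mutant with Cα, mutant with parental α, and mutant with parental α plus full-length human β from another Vβ family. The fourth matters most. A lone α can bring our format to the surface, but β can reduce that staining about fivefold. Without it, you may reject a usable receptor.

3. **Set up two intact samples.** Use unmutated construct plus Cα, with and without an unrelated α. These show how much intended binding is retained.

4. **Electroporate and stain.** Use 5 μg RNA per 5 × 10^6 cells and read Vβ and multimer at 12 hours. If parental α rescues nothing, screen other α chains by Vβ, because one chain does not represent them all.

5. **Check primary T cells.** Compare mutant plus parental α with mutant plus Cα. Measure multimer binding and function against processed antigen and pulsed peptide, at 10^−6 M for proliferation. Endogenous β probably competes, yet hybrids suppressed in step 4 can still function when parental α is overexpressed. Peptide can reveal those that barely respond to processed antigen. New specificities go undetected.

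6. **Stabilize persistent mispairers.** Join Vα to the linker's C-terminal end with a disulfide, then retest. Vα G49C (IMGT numbering) with a linker cysteine at 16, 17 or 18 reduces replacement in a human gp100 receptor while preserving avidity and killing, so start there. Some peptide-driven activity can remain.

7. **Decide.** Treat loss of restored binding with β as a reason to keep the construct, and award a pass only after step 5.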